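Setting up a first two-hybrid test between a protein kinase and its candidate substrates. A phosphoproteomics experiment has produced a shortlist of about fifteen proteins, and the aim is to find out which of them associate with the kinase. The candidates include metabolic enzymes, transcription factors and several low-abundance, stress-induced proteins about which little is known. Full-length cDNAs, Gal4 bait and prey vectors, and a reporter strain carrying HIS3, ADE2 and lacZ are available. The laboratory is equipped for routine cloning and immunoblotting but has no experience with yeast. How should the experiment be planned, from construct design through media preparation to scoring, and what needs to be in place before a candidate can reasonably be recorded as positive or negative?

Clone the kinase as bait, both wild-type and kinase-dead (which may hold substrates longer), and the candidates as prey, removing membrane anchors. Sequence everything and first test the bait for autoactivation.

Buy premixed dropout media, cotransform using lithium acetate/PEG, and select on −Leu/−Trp for three days at 30°C. Spot three colonies per pair on −Leu/−Trp, additionally −His, and additionally −His/−Ade, scoring on days three to seven. Suppress background with the minimum effective 3-AT, usually 1 to 10 mM, added after autoclaving. Include p53/T-antigen and, ideally, a known kinase partner.

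A positive needs reproducible activation of two reporters with clean empty-vector controls. A negative needs working controls and both fusions visible by immunoblot, especially for stress-induced proteins, which may be unstable. If you suspect proteasomal degradation, try plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS (for uptake) beside DMSO/SDS-only plates, checking that controls grow and the band strengthens. Record undetectable fusions as untested. Transient contacts are easily missed, so follow up with kinase assays.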